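When part of a model is locked to a wrong assumption, the discrepancy resurfaces as an apparent finding. Crystallographers meet this when an enzyme crystal holds both reactant and product. If they impose the product's relaxed pose while it actually retains its just-reacted one, the unexplained electron density can pass for a reaction intermediate.

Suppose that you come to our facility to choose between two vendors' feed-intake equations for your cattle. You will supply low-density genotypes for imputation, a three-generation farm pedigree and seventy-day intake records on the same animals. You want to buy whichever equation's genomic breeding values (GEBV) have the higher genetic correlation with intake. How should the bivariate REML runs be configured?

The setting that users are tempted to lock is the GEBV residual, at zero. That is your imposed pose, and a gap between vendors could be your false intermediate. Each equation weights error-prone markers differently, and noise forced into its genetic variance should lower its correlation, by about 30% at a GEBV heritability of 0.5. Leaving out a positive residual covariance should raise it. The ranking could therefore change.

A crystallographer can obtain a better reference by ageing crystals, but we have no reference value to give you. Estimated GEBV heritability ranges from one down to about 0.4, probably reflecting genotype and pedigree quality in part. Please fit each vendor's GEBV alone, with animal and residual effects. In each joint run, estimate both residual variances and the residual covariance, starting the GEBV residual at no less than 5% of its variance. Send us each correlation with its standard error and GEBV heritability.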